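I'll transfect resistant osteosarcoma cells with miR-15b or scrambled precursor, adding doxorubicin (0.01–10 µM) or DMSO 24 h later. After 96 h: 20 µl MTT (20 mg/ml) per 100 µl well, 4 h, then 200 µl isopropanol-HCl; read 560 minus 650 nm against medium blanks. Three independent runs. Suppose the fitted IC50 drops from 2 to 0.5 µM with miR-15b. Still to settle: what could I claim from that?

We have a fourfold shift, so let's ask what besides drug sensitivity could produce it. First, miR-15b might reduce growth or MTT reduction per cell on its own. If we normalize each curve to its own transfected DMSO wells, a constant proportional loss cancels and leaves the IC50 unchanged. Slower division also tends to make cells look less sensitive to doxorubicin, which is the opposite of our result.

Next we consider a ceiling on the signal. The cells grow for at least five days, and the MTT is concentrated, about 3.3 mg/ml in the well, so we should make sure the stock really dissolves. Both arms receive the same reagent, but overgrown scrambled wells could flatten the top of their curve and inflate its IC50. For a curve of ordinary slope, however, those controls would have to under-read by roughly 2.5-fold or more to explain the whole shift. That would take marked overgrowth or saturation, which inspection of the wells and a cell dilution series would readily show.

Could doxorubicin's colour interfere? At 10 µM, diluted threefold by the solvent, we estimate roughly 0.01 absorbance units or less at 560 nm, and less still near either IC50. It is also the same in both arms, so we can dismiss it.

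With each curve normalized to its own vehicle control and read within the linear range, we can claim that miR-15b precursor sensitizes these resistant cells to doxorubicin about fourfold relative to scrambled precursor, lowering the IC50 from 2 to 0.5 µM in a 96-hour MTT assay. Both values lie inside the tested range. We should report the effect of miR-15b alone alongside that. Because MTT measures the metabolic activity of the remaining population, the result does not distinguish more death from more arrest, identify a target, or show that loss of miR-15b caused the resistance.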